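Dear colleague,

A score fed by two traits will favour anyone rich in either, whichever one we name it after. Microbiologists rank surfactant activity by the halos around colonies on oil-misted agar, but halos also grow with the distance the molecules travel. The strain with the strongest extract can lose the contest, probably because its peptides dissolve poorly. It takes a second assay to tell. That brings me to your plan.

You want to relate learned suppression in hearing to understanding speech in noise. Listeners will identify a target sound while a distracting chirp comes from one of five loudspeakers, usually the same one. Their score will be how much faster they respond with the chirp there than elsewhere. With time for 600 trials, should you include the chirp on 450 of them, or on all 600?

Your score records relief from interference, and those who suffer most have the most room for relief. Susceptibility to the chirp could widen it much as mobility widens a halo. If susceptible listeners also struggle with speech, learning would wrongly appear harmful. This dependence is established for visual search, and only a suspicion for hearing.

Choose 450, because the chirp-free trials give you your second assay. Calculate capture as rare-speaker minus chirp-free response time, and plot suppression against it, using separate rare-speaker trials for each. Then see whether the speech correlation survives adjustment for capture. In vision, a few extreme people can also make the score look reliable, so plot odd against even trials and repeat the reliability estimate and correlations without bivariate outliers.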